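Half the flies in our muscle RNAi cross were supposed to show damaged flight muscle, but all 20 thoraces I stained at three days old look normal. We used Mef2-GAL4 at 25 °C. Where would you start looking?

I'd start with whether you stained the right flies. If half should be affected because one parent carries a balancer, the knockdown class may have died before adulthood, leaving only normal siblings. Mef2-GAL4 is active in all muscles from the embryo onward, so this is common. Score about 100 progeny for the balancer marker and look for dead larvae or pupae. If the knockdown class is missing, use the flight muscle driver Act88F-GAL4, or add tub-GAL80ts and shift from 18 to 29 °C at pupariation.

If that class is present in the expected numbers, weak knockdown comes next. Select by markers, raise them at 27 to 29 °C, and add UAS-Dicer2 if it's a long hairpin line. Check the transcript by qPCR on thoraces, and try an independent hairpin. Crossing the driver to UAS-GFP confirms that the stock is right, and it's worth checking that the mothers were virgins.

Three days may also be too early for a degenerative phenotype. Flight test knockdown flies and driver-only controls at one, two and four weeks, which is much quicker than dissecting, and stain when they diverge. Flightless flies with intact-looking fibers deserve a look at 63x with phalloidin, because sarcomere defects are easily missed at low power.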